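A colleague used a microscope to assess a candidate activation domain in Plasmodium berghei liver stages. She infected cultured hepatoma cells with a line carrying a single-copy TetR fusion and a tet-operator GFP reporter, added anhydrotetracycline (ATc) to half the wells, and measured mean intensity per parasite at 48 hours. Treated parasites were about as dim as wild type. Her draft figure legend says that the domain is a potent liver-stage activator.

The images show a working switch, but the legend credits the domain with more than they establish. ATc dislodges TetR along with its passenger, and TetR with no passenger can drive expression in P. berghei. Nearly all of the lost fluorescence could have that source. Imaging more wells would not separate the two.

She should repeat the infection alongside a single-copy TetR-only line that shares the integration site, promoters and reporter, and confirm similar TetR abundance. The baseline is known from blood stages with one reporter design, so its size in liver stages has to be measured. With parasite age and exposure settings held constant, she should take untreated mean intensities and compute (fusion − wild type) / (TetR-only − wild type), or simply fusion minus TetR-only if the control sits at background.

The word "activator" is justified if the fusion is significantly brighter than TetR-only over independent infections. Meanwhile, the legend should read: "The line shows ATc-repressible GFP expression in cultured liver stages. The contribution of the domain is undetermined."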